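Mouse marrow cultures fed the growth factor GM-CSF are usually harvested for dendritic cells after one week. That suits one kind of progenitor, but another looks barren. Its output peaks after the second week, probably because it passes through several intermediate stages.

On agar, antibiotic-resistant mutants of laboratory E. coli usually dot the cleared zone within two days. Under sulfonamides they grow so slowly that the zone can look empty unless incubated for about a week.

Both deadlines come from quick cases, and make slow ones look incapable.

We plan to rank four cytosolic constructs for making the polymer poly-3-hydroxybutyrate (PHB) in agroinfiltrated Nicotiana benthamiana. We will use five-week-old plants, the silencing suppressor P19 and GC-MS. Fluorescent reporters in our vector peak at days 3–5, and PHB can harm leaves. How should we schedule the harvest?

The only timing on offer belongs to something quicker than the product. Until a slow process has had time to register, it resembles failure.

| Case | Sets the deadline | Gets missed |
|---|---|---|
| Marrow | Fast progenitors | Late dendritic cells |
| Agar | Most antibiotics | Sulfonamide resistance |
| Leaf | Reporter peak | PHB |

An early harvest could therefore condemn all four constructs. Unlike a regularly fed culture, the leaf also loses expression as you wait.

Cytosolic PHB can be undetectable at days 3–5, probably because it accumulates slowly, so do not harvest early for fear of toxicity. Re-infiltrate the same marked areas on day 5 with identical mixtures from fresh cultures, and harvest on day 13. Keep both steps, since their separate contributions are unknown. Rank only once your reference construct exceeds pathway-free controls and the quantification limit.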